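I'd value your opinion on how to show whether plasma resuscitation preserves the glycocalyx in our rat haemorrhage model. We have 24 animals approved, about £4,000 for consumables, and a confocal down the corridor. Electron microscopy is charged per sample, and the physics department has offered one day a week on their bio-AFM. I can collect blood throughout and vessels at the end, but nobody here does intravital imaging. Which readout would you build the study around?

I'd build it around serial plasma syndecan-1, backed by confocal imaging of terminal vessels. That gives each rat its own baseline, while imaging shows whether less shedding means more glycocalyx remains.

- Randomise eight rats each to sham, haemorrhage with crystalloid, and haemorrhage with plasma. This detects only large effects, about 1.5 standard deviations, so specify one primary comparison, such as plasma versus crystalloid at two hours.
- Collect about 200 µL at baseline, end of shock, and one and two hours after resuscitation, counting it towards the bleed.
- Allow roughly £2,200 for rat ELISAs in duplicate, £1,000 for staining and £800 in reserve. Test the kit on baseline and shocked plasma first, since kits vary considerably.
- Assay the donor plasma, which contains syndecan-1 itself, and track haematocrit and creatinine, since dilution and renal clearance affect concentrations.
- Stain one consistent vessel type with fluorescent wheat germ agglutinin and an endothelial marker. Rinse gently and score luminal intensity and coverage blind, as thickness is near the confocal's resolution limit.

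Lanthanum-perfused electron microscopy is the better supporting method if you need capillary ultrastructure, and you can bank blocks and pay for imaging later. I'd choose AFM only if mechanics is the question, because it needs fresh vessels and would tie surgery to one day a week.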